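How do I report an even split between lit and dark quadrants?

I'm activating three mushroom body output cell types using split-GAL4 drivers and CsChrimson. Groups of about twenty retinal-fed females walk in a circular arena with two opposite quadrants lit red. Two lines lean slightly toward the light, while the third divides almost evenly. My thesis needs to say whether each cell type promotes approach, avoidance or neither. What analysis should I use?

Best answer: Flies can favour red quadrants even when no target neurons are being activated. Empty split-GAL4 flies carrying the effector can do so consistently, even where empty conventional GAL4 flies are indifferent. If your background preference were +0.2, your evenly divided line would have an effect of −0.2, and the other two might be doing nothing. Testing against zero keeps that error however many groups you run.

The essential step is to cross a driver with both enhancerless hemidrivers, ideally at your lines' insertion sites, to the same CsChrimson stock. Interleave those offspring with fresh experimental groups, matching rearing, retinal and illumination. Flies without retinal are a useful extra but cannot replace them.

Give each group 30 seconds apiece of acclimation, light, rest and light in the other quadrants. The swap cancels positional bias only. Calculate PI = (number in light − number in dark) / total, averaging the last five seconds of both light periods into one value per group.

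For each line, take ΔPI = mean line PI − mean control PI. Its standard error is √(s₁²/n₁ + s₂²/n₂), with s the standard deviation and n the number of independent groups of each genotype. Build confidence intervals, adjusting for your three comparisons. An interval wholly below zero indicates relative avoidance, and one wholly above indicates relative approach. Say "neither" only if it fits inside a margin you chose in advance.

Plot the time courses together and check that controls hold steady across days. Confirm hits with other drivers for the same cells, ideally on another rig, and examine brain and nerve cord for stray expression. For a null, use a known effective driver to verify stimulation.

Evidence for this attraction is limited and its cause is unsettled, so your controls may turn out to sit at zero. Until you have run them, report only where the flies stood.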